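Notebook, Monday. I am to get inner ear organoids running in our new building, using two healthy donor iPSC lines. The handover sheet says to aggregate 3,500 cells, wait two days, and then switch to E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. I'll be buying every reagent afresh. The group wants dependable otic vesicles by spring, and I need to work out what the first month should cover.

My instinct is to optimize each donor separately, but healthy lines can share a dose when the BMP-4 comes from one lot. The weaker assumption is that 1.25 ng/mL will survive a new purchase. Another lot could apparently need as much as 20. That might reflect activity, or just how it is dissolved and stored, so I'll write down my handling.

I'll give the first donor 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on day 0. Day 3 needs a microscope booking, because later the aggregates may be too dense. Ten or so per dose, with three readings of the outer epithelium averaged for each, will do. I want roughly 36 µm, plus or minus 6, going up in dose if it's thicker and down if it's thinner.

Other groups get mixed results with this, so I need my own evidence. Nothing gets discarded before day 21, when I'll tally aggregates with CDH1, TFAP2A and SOX10 positive vesicles and compare the tallies with thickness. The top dose by staining goes on the sheet, and donor two starts there with the same stain.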